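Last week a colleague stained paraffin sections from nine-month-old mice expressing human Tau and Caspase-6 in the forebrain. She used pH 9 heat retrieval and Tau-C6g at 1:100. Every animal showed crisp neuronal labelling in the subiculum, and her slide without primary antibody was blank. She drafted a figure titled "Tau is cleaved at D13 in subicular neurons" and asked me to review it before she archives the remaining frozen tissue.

Images like these can arise when Tau-C6g binds an unidentified tissue target. Under her conditions it also labels wild-type neurons, which lack the epitope. Her blank slide tests only the detection reagents, so the title should claim no more than immunoreactivity.

I recommended using the frozen tissue for a denaturing western. She should run 20 µg of lysate, extracted with inhibitors, from her mice, Tau-only mice and wild types. The essential standard is recombinant human Tau (200 ng), with and without active Caspase-6 (330 ng), after one and four hours at 37°C. With a light-chain-specific secondary and Tau-C6g diluted to distinguish those preparations, a Tau-sized band absent from wild-type and uncut controls indicates cleavage. An excess over Tau-only mice implicates Caspase-6.

She should also digest 100 µg of human-Tau brain protein, first heated at 95°C for five minutes, cleared, acetone-precipitated and redissolved in caspase buffer. Tau12 signal should fall while total Tau persists. Tau-C6g may miss even this deliberately cut material, and it is unproven for cleavage in vivo. Blank sample lanes would therefore settle nothing.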